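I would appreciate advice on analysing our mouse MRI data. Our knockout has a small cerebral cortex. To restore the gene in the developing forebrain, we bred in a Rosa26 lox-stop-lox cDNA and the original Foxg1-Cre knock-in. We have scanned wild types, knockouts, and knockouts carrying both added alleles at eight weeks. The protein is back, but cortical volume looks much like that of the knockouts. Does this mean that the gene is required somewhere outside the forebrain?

You need knockouts carrying Foxg1-Cre without the cDNA before drawing that conclusion. This Cre allele replaces a copy of Foxg1, which the forebrain needs for growth. If it reduces volume further in your knockout, the cDNA could be recovering a good deal of tissue while only bringing the mice back to the ordinary knockout level. The size of any such effect must be measured in your colony.

1. Confirm the exact Cre allele and strain background. Treat the knock-in as a second mutation and keep it heterozygous, since homozygotes are not viable.
2. Breed three core groups: wild type (W), knockouts with one Cre copy (D), and knockouts with one Cre copy and one cDNA copy (R). D matters most. Use littermates where possible, and match age, sex, reporters and scanning protocol.
3. Calculate the difference in mean volume, R − D, with its confidence interval. The fraction recovered is (R − D)/(W − D). Partial recovery may include correction of harm from the Cre allele, so it does not alone prove that the knockout defect was repaired.
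4. If cages allow, include plain knockouts (M). D − M estimates the Cre allele's effect, and a narrow interval around zero would justify your original baseline. Add cDNA-only knockouts to detect leak through the stop cassette, and Cre-carrying wild types to see whether the allele acts alone.
5. Word the present result cautiously. Your comparison is R − M = (R − D) + (D − M), so a gain and a loss can sum to zero. You can report only that normal volume was not restored.
6. Confirm with an independent driver, such as Emx1-IRES-Cre, using its own Cre-only knockouts and checking where it recombines.

If D does differ from M, you would need an independent Foxg1 allele to blame gene dosage, because Cre itself or linked variants could also be responsible.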